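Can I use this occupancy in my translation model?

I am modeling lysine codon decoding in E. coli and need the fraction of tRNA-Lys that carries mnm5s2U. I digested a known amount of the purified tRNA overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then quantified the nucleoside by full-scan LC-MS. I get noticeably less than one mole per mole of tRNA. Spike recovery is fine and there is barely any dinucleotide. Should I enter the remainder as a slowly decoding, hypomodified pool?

Your peak comes from enzymes cutting mnm5s2U away from its neighbors, and that process has three outcomes: free nucleoside, a stubborn dinucleotide, and an unidentified product weighing 154 Da more than the nucleoside. Digesting away the second apparently creates some of the third. Part of your "hypomodified pool" could therefore be fully modified tRNA. Your spike was already free, so it cannot test this.

Reopen the files and look everywhere in the run for [M+H]+ 458.1 ±0.2, as well as 304.096 and 610.121. Check isotopes and base fragments, and make sure an enzyme-only blank lacks the peaks. Then use:

Occupancy = Σ(each form's area ÷ its own molar response) ÷ moles of tRNA injected as digest.

Using the nucleoside's response throughout makes that semiquantitative. The evidence is too thin to offer a correction factor, so vary the digestion conditions and, ideally, test recovery with a quantified mnm5s2U oligonucleotide. If appreciable extra forms remain uncalibrated, treat your current occupancy as a floor and run the model from there up to one.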